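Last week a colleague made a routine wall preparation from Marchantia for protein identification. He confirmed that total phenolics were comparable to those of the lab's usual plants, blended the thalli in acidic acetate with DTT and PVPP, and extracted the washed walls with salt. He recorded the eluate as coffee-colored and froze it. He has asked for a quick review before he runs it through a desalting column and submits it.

Start again with fresh thalli, adding 10 mM TCEP to the buffer alongside 20 mM DTT and PVPP, and resetting the pH to 4.6 before blending. That coffee color points to oxidized phenolics, which can attach to proteins and impede identification. His gel filtration column will not take it out. DTT by itself cannot hold back this browning, while TCEP remains effective in acid, and his phenolics assay does not predict the risk. The repeat should be light brown. Because better color does not prove better recovery, he should inspect its SDS-PAGE bands before submission.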